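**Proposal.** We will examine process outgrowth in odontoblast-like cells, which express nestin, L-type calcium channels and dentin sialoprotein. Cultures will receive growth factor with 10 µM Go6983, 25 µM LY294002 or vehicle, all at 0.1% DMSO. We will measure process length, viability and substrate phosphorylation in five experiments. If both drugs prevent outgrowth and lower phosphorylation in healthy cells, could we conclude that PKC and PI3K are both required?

**Review.** Many readers would query the solvent, but it is matched across all wells. My concern is that each conclusion depends on one molecule being selective. An inhibitor can engage its intended enzyme while stopping the response somewhere else, and the enzyme then looks more important than it is. Mirin is a useful precedent: its rescue of reversed DNA replication forks is attributed to blocked degradation, yet it also alters a rival pathway and possibly increases their formation.

Your two compounds have a reported side target in common, the L-type channel. I don't know whether outgrowth in these cells needs it. If it does, you could obtain exactly the proposed result with both kinases dispensable.

You could therefore conclude only that outgrowth is sensitive to these drugs. One off-target could produce both hits, through all five experiments and both controls. Please add a chemically distinct PKC inhibitor, and wortmannin at up to 1 µM, renewed during the assay with phospho-Akt as proof of activity. Test PMA alone for the sufficiency of PKC activation. Titrate nifedipine and diltiazem as well, since both should prevent outgrowth if the channel is needed. Claim a requirement for either kinase only if its second inhibitor reproduces the block.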